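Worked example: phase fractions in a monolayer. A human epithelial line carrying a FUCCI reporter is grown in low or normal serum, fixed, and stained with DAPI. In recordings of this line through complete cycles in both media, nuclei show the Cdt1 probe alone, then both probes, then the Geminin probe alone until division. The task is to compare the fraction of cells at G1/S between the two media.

Count the double-positive nuclei as G1/S and divide by all nuclei in each medium. This reading fails when the Cdt1 probe returns before division, as in axolotl FUCCI. There, an EdU pulse spanning G2 is needed to distinguish unlabeled G1/S cells from labeled G2/M cells. Here the recordings show the Geminin probe remaining alone until division, so there is one overlap and color is sufficient. Reports of a second overlap differ from lab to lab, so repeat the live tracking whenever you change construct or species.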